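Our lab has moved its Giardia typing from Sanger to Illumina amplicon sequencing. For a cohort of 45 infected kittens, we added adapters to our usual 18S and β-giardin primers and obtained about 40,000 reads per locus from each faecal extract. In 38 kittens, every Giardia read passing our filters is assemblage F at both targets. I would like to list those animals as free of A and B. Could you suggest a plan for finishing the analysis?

The detail that matters is that you kept the same primers. Deep sequencing can reveal minor products, but an assemblage that barely amplifies may still fall below your filters. Both of your assays are prone to missing B, so those 38 kittens have confirmed F and undetermined zoonotic status.

1. Mix known A DNA, and separately B DNA, into F DNA at several ratios. Take these through the entire workflow, including filtering. Evidence on these biases is limited, and your primers need their own check.
2. Add a glutamate dehydrogenase amplicon for the controls and all 45 kittens. If it recovers B poorly, evaluate a B-specific PCR or triose-phosphate isomerase.
3. Accept reproducible A or B at any single target, provided the blanks are clean, however many F reads the other targets yield.
4. List a kitten as "none detected" only when assays that recovered A and B from your mixtures also succeeded on its extract and showed neither. Dropout of those assays leaves it unresolved.
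5. Present the positive fraction as a lower bound, together with the unresolved count.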